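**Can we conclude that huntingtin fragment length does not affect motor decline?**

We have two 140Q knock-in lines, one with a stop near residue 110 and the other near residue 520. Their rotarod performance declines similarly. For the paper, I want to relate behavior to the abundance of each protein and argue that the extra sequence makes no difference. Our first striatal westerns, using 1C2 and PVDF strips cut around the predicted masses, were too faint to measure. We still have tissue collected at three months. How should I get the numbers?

Reblot both lines with mEM48 on uncut nitrocellulose before making any claim about length. They may accumulate the same fragment. An allele encoding hundreds of additional residues can show only an exon 1-sized band, a species that either proteolysis or incomplete splicing can generate. In that case, similar behavior would say little about the extra sequence.

Your present setup could conceal this. Endogenous short huntingtin can go undetected by 1C2, PVDF can lose it, and your strips may exclude its actual position.

First, sequence both alleles to confirm the stops and the mEM48 epitope following the proline-rich stretch of human exon 1. Your three-month tissue is suitable, since striatal signal moves into aggregates with age.

Next, sonicate it in RIPA plus protease inhibitors and run whole lysates on a 4-20% Tris-glycine gradient. Add lanes for wild type, the unedited knock-in, and an exon 1 transgenic of similar repeat length, which will be much more intense. Keep the stack attached during transfer so that mEM48 can reveal aggregates too. Try the antibody at 1:50, then optimize using your positive and negative lanes.

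Then find the band that comigrates with the transgenic fragment. Expect roughly 50 kDa here, or roughly 100 kDa if you switch to Tris-acetate. It must be missing from wild type, as mouse IgG heavy chain can mimic it. Both truncated lines should lack the full-length mutant band and its ladder.

Finally, quantify unsaturated soluble signal against total protein, and report stack signal separately. If both lines show only the small band, say that they share an exon 1-sized species and leave the length question open. Comigration does not map its end.

This approach has not performed uniformly across labs, so confirm the antibody and membrane choices side by side on spare lysate before using the whole cohort.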